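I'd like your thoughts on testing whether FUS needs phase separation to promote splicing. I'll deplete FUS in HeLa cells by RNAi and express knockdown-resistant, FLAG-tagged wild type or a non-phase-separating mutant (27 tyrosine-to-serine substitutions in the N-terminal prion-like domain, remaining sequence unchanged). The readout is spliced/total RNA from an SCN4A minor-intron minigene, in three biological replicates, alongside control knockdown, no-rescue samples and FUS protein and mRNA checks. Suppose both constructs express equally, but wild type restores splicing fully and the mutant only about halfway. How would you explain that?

I wouldn't yet attribute the shortfall to phase separation. The mutant may simply have less protein in the nucleus, and your checks cannot distinguish those explanations.

My first thought is that localisation should be safe, because the C-terminal nuclear localisation signal is intact. But FUS shuttles, and its distribution depends on retention as well as import. The prion-like domain helps it self-associate and engage chromatin and transcription machinery. Replacing 27 tyrosines weakens those interactions, so an appreciable fraction could end up in the cytoplasm.

Would that be enough to matter? Splicing is nuclear, and your missing activity is only about half. If rescue depends on dose, a roughly twofold fall in nuclear FUS could account for all of it while whole-cell blots look identical. Only the mutant would be affected, and in exactly the direction that mimics a need for phase separation.

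I'd measure nuclear FLAG signal by immunofluorescence, and add a mutant carrying a strong extra signal, such as the SV40 NLS, alongside similarly tagged wild type. Then compare splicing at matched nuclear levels. If the mutant now rescues fully, phase separation is dispensable for this reporter. If it still falls short, the tyrosines contribute to splicing, through either condensation or partner binding. As it stands, the half rescue suggests that FUS can support at least some splicing without phase separating.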